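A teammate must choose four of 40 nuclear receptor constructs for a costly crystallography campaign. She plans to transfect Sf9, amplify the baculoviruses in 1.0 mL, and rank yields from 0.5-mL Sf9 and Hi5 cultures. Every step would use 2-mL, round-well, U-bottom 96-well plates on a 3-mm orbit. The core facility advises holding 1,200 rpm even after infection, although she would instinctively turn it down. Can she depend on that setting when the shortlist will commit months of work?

Yes, she can. With her plates and orbit, 1,200 rpm supports Sf9 transfection and 1.0-mL amplification, giving titers comparable to those from conventional methods. It also supports growth and 0.5-mL expression in both lines, which covers every culture step behind her shortlist.

Turning it down is what would endanger the choice. At lower speeds, Hi5 and the enlarged Sf9 of an infected culture can drop out of suspension. Hi5 may grow badly and Sf9 yields may not repeat, so a good crystallography candidate could be discarded. A gentler speed that suits healthy Sf9 offers no reassurance, because those cells have yet to swell.

Infection can still be uneven at 1,200 rpm, possibly through pipetting errors, so an occasional weak well is no reason by itself to change the speed. A fluorescent infection marker will identify such wells, and a second amplification can even out the visible infection.

She should hold 1,200 rpm throughout, reamplify the stocks that give dim wells, and then choose her four constructs by soluble yield.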